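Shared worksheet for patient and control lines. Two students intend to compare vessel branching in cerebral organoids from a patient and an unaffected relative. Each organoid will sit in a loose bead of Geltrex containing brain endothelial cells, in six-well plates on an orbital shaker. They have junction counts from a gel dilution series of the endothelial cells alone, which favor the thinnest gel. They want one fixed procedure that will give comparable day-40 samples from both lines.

Junction counts from gel alone do not predict branching on an organoid, because the bead is only a delivery vehicle. It breaks down as the tissue expands, and the arriving cells build their network on the tissue.

1. Write 80% Geltrex into the worksheet for both lines. This gel supports few connections by itself, yet yields networks on organoids.
2. Reject the thinnest gel and the midpoint of the series. Although 60% gives more branching, those beads rupture easily when collected and shaken, putting the samples at risk.
3. Make each bead on day 8 from 20 µL of gel and 5 µL of cells at 10 million per mL. Use one lot throughout, since degradation governs when cells arrive.
4. Pilot 70%, 80% and 90% with real transfers and shaking, always at 2,000 cells per µL. The concentration guidance comes from a single stem cell line, so yours need checking.
5. Record intact beads, CD31 coverage, junction density and ingrowth. Go below 80% only if its networks fall short and weaker beads hold together.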